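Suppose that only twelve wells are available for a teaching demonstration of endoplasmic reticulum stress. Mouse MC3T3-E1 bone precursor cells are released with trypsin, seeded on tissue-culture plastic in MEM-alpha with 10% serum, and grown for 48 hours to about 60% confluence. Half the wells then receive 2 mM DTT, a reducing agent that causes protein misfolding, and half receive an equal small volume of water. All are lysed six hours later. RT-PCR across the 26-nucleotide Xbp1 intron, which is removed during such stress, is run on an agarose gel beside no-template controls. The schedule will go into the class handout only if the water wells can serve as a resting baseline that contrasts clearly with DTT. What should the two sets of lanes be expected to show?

Trypsin and replating briefly stress cells, but your lysis comes 54 hours later. Spliced Xbp1 message turns over within hours, so little from seeding should remain. At 60% confluence in serum, the cells are also unlikely to have exhausted their glucose, and a small volume of water will barely shift the osmolarity.

The medium deserves a closer look, because MEM-alpha often contains ascorbate, which supports collagen production and osteoblast differentiation. A heavy secretory load can activate IRE1, the enzyme that cuts out the Xbp1 intron. However, differentiation takes days of sustained treatment, usually after confluence, and ascorbate itself helps procollagen fold and leave the endoplasmic reticulum. Your young, dividing cultures may show some basal splicing, but it should fall well short of the response to blocking disulfide formation throughout that compartment.

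DTT oxidises in warm medium, so the stress could ease before harvest. Splicing normally becomes strong within an hour, though, and 2 millimolar leaves some margin. Even after two halvings you would have 0.5 millimolar, which is still stressful, and the spliced message takes time to disappear. Some cells may round up, but six hours should leave ample RNA.

On the gel, the products differ by only 26 base pairs, which a typical short amplicon resolves on 2.5 to 3% agarose. Spliced and unspliced strands can also anneal to each other, producing a slower hybrid band. That appears only where both forms are present, and would not hide a large shift between them.

Expect the water lanes to show mainly the larger, unspliced band, possibly with a faint spliced band below it. The DTT lanes should show a dominant smaller, spliced band with much less unspliced product, and the no-template lanes should have neither. I am fairly confident that six wells per treatment will make this contrast obvious to students, so the water wells can serve as your resting baseline and the schedule can go into the handout as written.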